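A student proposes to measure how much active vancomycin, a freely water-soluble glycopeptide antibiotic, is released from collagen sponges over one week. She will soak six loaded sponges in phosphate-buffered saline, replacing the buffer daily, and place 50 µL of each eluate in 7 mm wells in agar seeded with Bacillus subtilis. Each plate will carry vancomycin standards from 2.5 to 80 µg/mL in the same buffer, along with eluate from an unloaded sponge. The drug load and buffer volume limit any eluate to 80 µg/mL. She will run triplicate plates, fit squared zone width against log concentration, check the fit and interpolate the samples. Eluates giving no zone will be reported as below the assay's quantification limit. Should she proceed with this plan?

Well diffusion works when a stable, soluble drug moves freely through agar, stops a sensitive lawn at a reproducible concentration, and behaves the same way in samples and standards. I want to see whether a sponge eluate breaks any of that. Vancomycin is fairly large, so it diffuses more slowly than many antibiotics, but that affects the standards equally. I also know, as a fact about this drug, that Bacillus subtilis is a usual indicator for it.

Could the eluate differ from the standards in a way that changes the zones? Both are in the same saline, so salt and pH should match. The sponge might shed acid or a crosslinker that inhibits growth, but the unloaded eluate would reveal that. Dissolved collagen could conceivably bind some drug, which that blank would not show. However, I have no reason to expect strong binding by a little shed protein, and there is no surfactant or particulate carrier described that would change how the drug travels. Drug retained in the sponge has simply not been released.

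I wonder next about decay over the week. The buffer is changed daily, so released drug spends at most a day in it, and any potency lost there is properly excluded from a measurement of active antibiotic.

The range is where a release experiment often fails, because the first day's burst overshoots the curve. Here no eluate can exceed 80 µg/mL, which is the top standard. Late samples may fall below 2.5 µg/mL, and the lowest standard may itself give little or no zone, but she will see that on her plates, and she is reporting absent zones as below quantification instead of zero. Squared width against log concentration is a reasonable diffusion model, and she is checking the fit. Standards on every plate absorb differences in agar depth and lawn density, while six sponges capture variation in release.

None of my objections holds up against her design, and I am confident it measures what she wants. She should proceed as planned.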